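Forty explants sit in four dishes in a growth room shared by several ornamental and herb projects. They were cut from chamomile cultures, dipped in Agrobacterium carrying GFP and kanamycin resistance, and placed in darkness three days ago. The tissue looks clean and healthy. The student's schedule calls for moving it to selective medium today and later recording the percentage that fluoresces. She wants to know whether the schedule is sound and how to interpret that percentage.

A fluorescent explant requires both DNA delivery and living tissue. Time with the bacteria allows delivery but also encourages overgrowth, so co-culture should end once further contact costs more than it gains.

That point comes late in Impatiens walleriana bud clusters. They express little or nothing after two or three days and need six or seven, with barely damp filter paper keeping the bacteria in check.

These explants are chamomile, for which about three days is suitable. There is no reason to expect a gain from waiting, and doing so would put healthy tissue at risk. The student should follow her schedule.

She should transfer the explants today to her usual chamomile regeneration medium, with its selective agent and an antibiotic against Agrobacterium. At a fixed time after inoculation, she should divide the number fluorescing by the forty inoculated and multiply by 100, noting any browning or overgrowth. This measures expression. A count of stable lines also requires uniformly fluorescent rooted plants and molecular confirmation of integration, with one event counted per explant.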